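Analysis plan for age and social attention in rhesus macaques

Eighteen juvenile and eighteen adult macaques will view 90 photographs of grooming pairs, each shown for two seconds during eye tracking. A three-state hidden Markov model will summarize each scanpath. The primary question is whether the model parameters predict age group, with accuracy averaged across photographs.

Random initialization can determine significance despite averaging over photographs, and permuting labels on fixed fits cannot detect this. We will therefore repeat all fitting, cross-validation and testing under seeds 1 through 10, ordering states consistently. Scaling, one principal component and the classifier will be learned from training animals only. Each run will include 2,000 animal-level label shuffles, whose accuracy should average near 50%. Much higher values will prompt a search for leakage. We will report every seed's mean, median, empirical chance and p-value, favor none, and call the finding fragile if significance differs among them.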